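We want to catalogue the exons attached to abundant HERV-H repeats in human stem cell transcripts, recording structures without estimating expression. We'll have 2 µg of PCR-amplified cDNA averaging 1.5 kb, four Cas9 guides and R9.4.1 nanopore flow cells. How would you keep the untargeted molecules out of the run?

The usual worry is that PCR distorts abundance, but you aren't measuring abundance. I'd look harder at the need to render a huge excess of material unreactive. A simple off switch tends to leave some activity, which large numbers or a sensitive response can amplify. In plant cells, an inducible gene for making auxin can leak enough to stimulate callus growth with no inducer at all.

The standard switch here is phosphatase, and the likely leak is adapter joining to the remaining 3′ hydroxyls. Short cDNA has so many that over half your pores would show adapter, leaving your catalogue needlessly incomplete.

Dephosphorylation therefore needs a partner when the input is amplified cDNA. First block with terminal transferase (20 U), ddGTP (0.1 mM) and CoCl₂ (0.25 mM) for two hours at 37 °C, which keeps nearly all pores clear of stray adapter. Heat-inactivate and bead-purify, dephosphorylate, inactivate again, and cut with 10 pmol of Cas9-guide complex for 15 minutes. Digest the bound Cas9 with thermolabile protease to get around four times the data, then inactivate the protease, dA-tail and ligate.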